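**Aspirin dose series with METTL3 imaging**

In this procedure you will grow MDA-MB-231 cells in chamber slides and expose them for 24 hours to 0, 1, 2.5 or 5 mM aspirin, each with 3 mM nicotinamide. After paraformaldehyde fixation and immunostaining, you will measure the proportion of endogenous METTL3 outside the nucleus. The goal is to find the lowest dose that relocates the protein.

How much cytoplasmic METTL3 appears in these images depends on the antibody. Abcam ab195352 shows almost none in cultured cells, even though it passes knockdown testing.

1. Stain with Proteintech 15073-1-AP at 1:100, because it detects the relocated protein as well as the nuclear pool.
2. Blot nuclear and cytoplasmic fractions to corroborate the shift. Here ab195352 is fine, as it blots both.
3. Where practical, stain Myc-tagged METTL3 with anti-Myc for an independent view.
4. Choose the lowest dose at which the 15073-1-AP images and blots both show movement.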